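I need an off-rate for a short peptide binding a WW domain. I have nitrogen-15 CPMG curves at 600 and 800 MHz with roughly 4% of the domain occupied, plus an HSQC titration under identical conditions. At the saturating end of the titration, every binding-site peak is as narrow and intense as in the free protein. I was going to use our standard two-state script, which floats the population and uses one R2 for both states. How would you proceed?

Dispersions like yours arise as nuclei switch between free and bound chemical shifts. Sharing one R2 becomes misleading when the complex also exchanges among its own conformations, because the extra bound relaxation lowers the fitted population and inflates Kd. That leaves peaks weak near saturation. Yours are narrow and intense, so use your script.

Fit both fields together with a global exchange rate, kex, and bound fraction, pB, and report koff = (1 − pB)kex. As a routine check, compare (1 − pB)(L/pB − P), using total peptide L and protein P, with the titration Kd.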